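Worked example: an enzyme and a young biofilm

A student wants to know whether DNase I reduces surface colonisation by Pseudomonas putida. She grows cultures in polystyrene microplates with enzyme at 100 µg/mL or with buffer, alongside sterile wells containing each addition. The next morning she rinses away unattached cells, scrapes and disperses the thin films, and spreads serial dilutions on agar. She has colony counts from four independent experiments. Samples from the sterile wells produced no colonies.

Most people would begin by comparing the treated and control counts directly, and that is the right choice here. Divide each colony count by the volume plated and by the dilution expressed as a fraction, then multiply by the recovery volume to obtain colony-forming units per well. Take logarithms, average the replicate wells, and calculate treated minus control for each experiment. Report the mean of the four differences with its confidence interval.

More care is needed when a protein treatment is assessed by crystal violet staining. Added protein can retain more dye in a sterile well than it does in a culture, so subtracting a protein-only blank may suggest inhibition where none exists. Such assays call for a shared buffer blank, with the protein-only signal reported separately.

This student's measurement is colony growth. No dye is involved, and enzyme left on the plastic cannot form a colony. Her sterile wells simply check for contamination and leave nothing to subtract. She can report the comparison as the change in viable cells recovered from the surface.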